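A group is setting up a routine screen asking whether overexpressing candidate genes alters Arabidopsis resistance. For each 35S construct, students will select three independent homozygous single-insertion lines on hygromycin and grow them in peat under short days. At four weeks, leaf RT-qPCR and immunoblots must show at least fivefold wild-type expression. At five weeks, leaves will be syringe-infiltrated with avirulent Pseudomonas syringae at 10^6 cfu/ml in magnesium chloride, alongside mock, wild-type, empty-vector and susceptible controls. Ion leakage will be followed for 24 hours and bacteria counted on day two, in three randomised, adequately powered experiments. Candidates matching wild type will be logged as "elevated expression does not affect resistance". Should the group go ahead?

The weight of this screen falls on its negative entries, so what matters is how an influential gene could still match wild type.

Insertion effects and selection artefacts are reasonably covered by three independent lines and the empty vector. Immunoblotting guards against a transcript that yields no protein, and sudden silencing in all three lines between weeks four and five is unlikely. The susceptible control will show whether the bacteria can multiply.

The expression check, however, uses uninfected leaves. Many defence genes are strongly induced within hours of meeting avirulent bacteria, whereas the 35S promoter is broadly constitutive, though laboratories report differing results on how well overexpression holds up in infected leaves. As a rough illustration, a line with one native unit and four transgenic units passes the fivefold threshold. If infection raises the native contribution to fifty, the comparison becomes fifty-four against fifty. Matching resistance would then say little about elevated expression, beyond the value of a head start.

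The challenge also limits the inference. An avirulent strain triggers strong immunity in wild type, leaving little room for further suppression. A gene that improves basal resistance to virulent bacteria could therefore look inert, and the susceptible control demonstrates only that lost resistance is detectable. Ion leakage may not rescue such a candidate, since 10^6 cfu/ml suits growth measurements but is roughly ten to a hundred times below the doses usually needed for widespread, synchronous cell death.

The group should go ahead with two changes. Before logging a negative, students should repeat the immunoblot on infected transgenic and wild-type leaves during the first day, marking the candidate inconclusive if the difference has disappeared. The remaining negatives should be recorded as "no detectable change in day-two growth of this avirulent strain". The risk from native induction will vary by gene, but it is quite likely that the original label would eventually write off real contributors to resistance.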